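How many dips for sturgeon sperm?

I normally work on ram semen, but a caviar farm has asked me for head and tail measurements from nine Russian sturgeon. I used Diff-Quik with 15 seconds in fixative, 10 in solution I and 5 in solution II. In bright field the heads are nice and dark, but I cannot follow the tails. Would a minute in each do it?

No. Your schedule already swells sturgeon heads despite the fixative, and a minute worsens that while giving only faint tails. Shorter dips lose the tails, and eosin alone has similar problems.

Switch to Spermac. Fix for 5 minutes, dry for 15 minutes at 37 °C, then use A, B and C for 1 minute each, washing with tap water every time. Air-dry and view at 1000×.

This should show both parts near their electron microscopy dimensions. The evidence is modest, so first confirm that your heads stay narrow and your tails reach roughly 50 µm.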